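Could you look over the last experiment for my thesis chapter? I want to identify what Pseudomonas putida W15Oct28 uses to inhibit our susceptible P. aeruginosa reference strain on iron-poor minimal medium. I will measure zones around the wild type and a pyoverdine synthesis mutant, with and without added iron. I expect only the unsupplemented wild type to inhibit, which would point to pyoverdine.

Test purified pyoverdine before naming it. In this pairing, the mutation or added iron can abolish antagonism that pyoverdine alone does not explain, probably because a separate antimicrobial depends on that pathway. Both treatments shut the same pathway down.

Match the dose to wild-type production and spot it on your assay agar, by itself and next to the mutant, with iron-loaded and solvent controls. Iron sequestration earns the credit only if pyoverdine by itself reproduces the zone and iron loading cancels it. Meanwhile, limit the chapter's claim to a requirement for the gene and low iron.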